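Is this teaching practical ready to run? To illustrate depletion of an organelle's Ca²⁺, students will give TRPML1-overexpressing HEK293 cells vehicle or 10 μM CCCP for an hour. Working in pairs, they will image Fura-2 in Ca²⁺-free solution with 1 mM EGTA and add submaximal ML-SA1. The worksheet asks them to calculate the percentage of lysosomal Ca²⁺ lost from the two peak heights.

The worksheet treats outflow as a measure of contents, although the pretreatment also affects the valve. A partly drained tank can pour faster than a full one if its valve opens wider.

TRPML1 is that valve, and mitochondrial oxidants sensitize it. Your students should get taller peaks after CCCP, and would calculate a negative loss.

Revise it first. Sustained activation enlarges the ML-SA1 peak even with the channel overexpressed, while the response to GPN, which releases Ca²⁺ without TRPML1, shrinks. Easier opening probably outweighs partial drainage. Give each pair two more sister coverslips for GPN, and have them calculate a baseline-subtracted treated-to-vehicle ratio for each probe. Replace the percentage question with one asking why a fall with GPN and a rise with ML-SA1 together suggest a channel that stays active.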